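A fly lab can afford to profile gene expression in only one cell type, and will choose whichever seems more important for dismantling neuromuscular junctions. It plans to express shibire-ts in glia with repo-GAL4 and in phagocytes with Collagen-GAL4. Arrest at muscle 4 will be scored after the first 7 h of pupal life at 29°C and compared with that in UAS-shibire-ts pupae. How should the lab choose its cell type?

**Why could this ranking misdirect the money?**

It favors glia. Without shibire, repo-GAL4 already leaves at least half the junctions undismantled, while Collagen-GAL4 matches the nearly normal UAS-only animals. Most of the apparent glial effect can therefore be baseline.

**What belongs in the first round?**

Cross each driver to the background strain alongside the planned crosses. Subtract each driver's own arrest from that of its shibire group.

**Does a small glial remainder settle the choice?**

It does not if arrest reaches 100%, which hides the contribution's size. In that case, postpone the ranking. Otherwise, choose using the corrected effects.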